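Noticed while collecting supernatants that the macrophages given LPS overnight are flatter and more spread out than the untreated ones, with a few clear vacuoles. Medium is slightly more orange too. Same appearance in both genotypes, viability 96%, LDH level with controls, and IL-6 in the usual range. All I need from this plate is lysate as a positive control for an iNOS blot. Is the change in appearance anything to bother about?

No, that is how macrophages normally look after overnight LPS. Spreading and a few vacuoles come with activation, and the orange medium reflects lactate from increased glycolysis. Your viability, LDH and IL-6 all support going ahead.

Wash with cold PBS and lyse directly in the well with RIPA plus protease inhibitors, since activated cells cling tightly. Load about 20 µg beside the untreated lysate and look for iNOS at roughly 130 kDa. Freeze the rest in single-use aliquots at −80 °C for future blots.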